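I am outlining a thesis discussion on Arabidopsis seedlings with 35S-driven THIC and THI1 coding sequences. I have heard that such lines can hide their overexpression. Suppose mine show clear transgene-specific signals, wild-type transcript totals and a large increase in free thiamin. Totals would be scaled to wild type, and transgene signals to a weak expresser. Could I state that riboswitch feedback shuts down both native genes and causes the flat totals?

No, that wording claims too much. You can say outright that this gene combination can leave both totals near wild type while the transgenes are expressed and free thiamin increases more than tenfold. You can also state that thiamin pyrophosphate represses native THIC through a riboswitch in its 3′ untranslated region, which a coding-sequence transgene lacks.

An offsetting fall in native expression is the leading interpretation, but your measurements would only imply it. The riboswitch also belongs to THIC alone. Native THI1 can decline, but its trigger is still unidentified.

Do not subtract transgene signal from the total to estimate native transcript, because your two scales have different calibrators. Instead, run RT-qPCR on an untranslated region of each gene that is absent from the construct and common to all splice variants. Lower signal than in wild type would establish a native decline, though not its cause.

With the results you suppose, write: "Free thiamin increased although transcript totals were unchanged, most likely because lower native expression offset the expressed transgenes."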